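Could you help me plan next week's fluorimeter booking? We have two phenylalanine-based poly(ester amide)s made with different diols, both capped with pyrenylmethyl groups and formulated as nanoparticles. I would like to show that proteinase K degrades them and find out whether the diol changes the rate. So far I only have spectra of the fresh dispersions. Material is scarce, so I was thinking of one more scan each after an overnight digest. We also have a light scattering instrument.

Book enough time to follow both digests continuously, because your answer lies in when each signal peaks. Expect pyrene's third-to-first band ratio to begin around 0.61, much as in water, and to climb to 0.67–0.69, although intuition about hydrophobic cores predicts a drop. It may then ease back to about 0.65. An overnight scan could thus make the faster polymer appear slower.

Begin with purified, poly(vinyl alcohol)-stabilized dispersions, or the spectra may not reproduce. Set excitation to 339 nm with a 2.5 nm bandwidth, and collect 350–450 nm in small steps with a 5 nm bandwidth. Work out R = I(387 nm)/I(376 nm), allowing for slight movement of the maxima.

Before the booking, measure each intact dispersion and treat a portion with 2 mM NaOH for 24 hours at 37 °C. This shows your own direction and range. Do not skip it, since the evidence is limited to a few polymers in cuvettes and a less polar backbone might behave differently. Take every reading at the same temperature, and make sure R does not jump when base or enzyme is added.

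On the day, combine about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, in replicate and alongside enzyme-free cuvettes. Scan every few minutes initially and then regularly until R settles. Phenylalanine polymers may need around ten hours to peak.

Subtract R(0) from each reading. An enzyme-dependent gain of 0.03–0.08 indicates degradation, and you can use three replicate standard deviations as a working threshold, though it is unvalidated. Report the earlier-peaking polymer as faster, without converting R to a percentage or calling the decline recovery.

Finally, follow the scattering count rate with the detector settings fixed. Expect about a third to remain at the peak, so keep going. Disregard noisy late sizes, and verify cleavage by mass spectrometry.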